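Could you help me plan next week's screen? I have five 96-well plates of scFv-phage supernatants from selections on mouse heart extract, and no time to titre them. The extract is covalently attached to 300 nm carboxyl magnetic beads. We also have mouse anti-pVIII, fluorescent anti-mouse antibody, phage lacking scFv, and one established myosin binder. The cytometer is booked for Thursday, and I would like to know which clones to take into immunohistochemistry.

Your most important choice is to keep the supernatant on the beads during primary staining. If you wash first, phage that adhere nonspecifically get labelled, and your best growers may pass as hits. Unbound phage probably divert surplus antibody, giving a more even background across titres.

On Monday, confirm the coating with an antibody against a heart protein. Set up your scFv-free phage at 10^8 to 10^10/mL, together with the myosin binder.

On Tuesday, stain these with and without an early wash. Experience with this approach is confined to one system, so proceed with whichever background is flattest and most reproducible, checking that the binder stays distinct.

On Wednesday, combine 100 µL of each supernatant with 40 µL of beads bearing about 200 ng of protein, and leave them overnight at 4°C.

On Thursday, assuming the controls agree, add anti-pVIII to 1 µg/mL without spinning or exchanging buffer. After an hour's shaking at room temperature, pellet, wash once with PBS, and apply secondary at about 4 µg/mL. Acquire 10,000 events.

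A geometric mean twice the control average is a workable, arbitrary cutoff. Titre and sequence those clones before histology, and expect some to fail there.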